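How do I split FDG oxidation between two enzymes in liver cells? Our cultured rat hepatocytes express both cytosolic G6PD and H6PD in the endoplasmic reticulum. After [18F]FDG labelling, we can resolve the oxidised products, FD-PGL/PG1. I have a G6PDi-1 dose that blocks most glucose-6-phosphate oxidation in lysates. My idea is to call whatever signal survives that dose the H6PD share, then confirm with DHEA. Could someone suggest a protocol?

That subtraction could give you a negative G6PD share. Either compound can enlarge FD-PGL/PG1 and increase uptake despite inhibiting glucose-6-phosphate oxidation, so DHEA might simply confirm the mistake. In the same cells, G6PD knockdown may remove roughly two thirds of the signal while H6PD knockdown scarcely touches it. Support for this is sparse, comes from cancer cultures, and is not consistent across groups, so treat it as something to test in hepatocytes.

Put your effort into three sets of cultures: control siRNA, G6PD siRNA and H6PD siRNA. Immunoblot both enzymes in each to pick the day, starting around 72 hours. These cultures will decide the assignment.

Meanwhile, run four lysate conditions per drug: glucose-6-phosphate and FDG-6-phosphate, each with inhibitor or vehicle. Begin at 30 mM substrate and 0.6 mM NADP+, monitoring 340 nm. A flat FDG-6-phosphate trace does not exclude G6PD, which can contribute in cells even when lysate activity is undetectable.

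Next, label the knockdowns and parallel drug-treated cultures for an hour in medium containing 1 g/L glucose. Give each inhibitor separately, either with the FDG or an hour ahead.

Harvest into cold methanol and buffered saline at 3:1. Run strong anion-exchange radio-HPLC with a phosphate gradient, matching peaks to standards you have made enzymatically. The lactone opens spontaneously to the acid, so report them as one.

For all peaks reaching five times background, calculate fraction = area ÷ total area. Then estimate amount = fraction × uptake per cell.

Finally, attribute the product to whichever enzyme's knockdown lowers it. If a drug raises it, see whether FDG-1-phosphate also climbs, which would hint at broader changes in metabolism. The rise alone does not show that H6PD took over, that inhibition failed or that more ordinary glucose is being oxidised.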